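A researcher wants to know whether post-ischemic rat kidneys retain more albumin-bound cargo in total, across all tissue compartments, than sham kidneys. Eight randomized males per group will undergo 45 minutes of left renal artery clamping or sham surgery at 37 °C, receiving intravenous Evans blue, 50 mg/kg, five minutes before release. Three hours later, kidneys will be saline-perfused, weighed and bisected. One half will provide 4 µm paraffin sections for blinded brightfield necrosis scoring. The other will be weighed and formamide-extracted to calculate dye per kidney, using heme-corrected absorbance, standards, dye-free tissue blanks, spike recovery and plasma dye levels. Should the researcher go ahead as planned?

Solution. Start with whether the dye will report albumin. A 300 g rat receives 15 mg, about 16 micromoles, into roughly 11 mL of plasma containing 5 micromoles of albumin. Three dye molecules per protein is a substantial load, but albumin has multiple binding sites and should carry the great majority. Five minutes allows many circulations before the clamp opens, and the plasma measurements will reveal unequal exposure between groups.

Next consider where the dye ends up. After 45 minutes of ischemia, albumin can enter the interstitium, lodge in tubular casts or remain in congested medullary vessels that saline fails to clear. At around 1 mg of dye per mL, just 20 microlitres of trapped plasma contributes 20 micrograms, enough to confound a permeability measurement. Here, however, the question is total retention across all compartments, so each of those pools belongs in the answer.

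Swelling could dilute a result expressed per gram by tens of percent. Calculating dye per kidney from the weighed half avoids this, and an ordinary symmetrical bisection samples cortex and medulla in similar proportions. Heme correction, tissue blanks and spike recovery cover the accompanying differences in extract composition. Eight animals per group is reasonable for the large change such an injury should produce.

The remaining question is whether blue tissue could unblind the necrosis scorer or obscure the morphology. Even 200 micrograms per gram is only about 0.2 mM. With an extinction coefficient near 80,000 per molar per centimetre, a 4 µm section would have an absorbance of about 0.006, before any loss during processing. A cast concentrating the dye tenfold would still be faint beneath routine staining, and would already be recognisable as injury. A kidney can thus look distinctly blue on the bench while its sections score normally.

The researcher should go ahead as planned. It is very likely that this design will give an interpretable comparison of total retention, with usable histology from the same kidneys.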